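Rich medium buffered to pH 5 can let a temperature-sensitive yeast mutant grow at its normally restrictive temperature, even when the gene is essential. This happens with glc7-12, a protein phosphatase 1 allele, and rsp5-1, a ubiquitin ligase allele. Both single mutants grow under these conditions, whereas either allele combined with the V-ATPase deletion vma2Δ grows very poorly there. If you assume that the single mutant will die, you can dismiss a real genetic interaction as ordinary temperature sensitivity, or discard a good strain as a revertant. Watch for this whenever you move a conditional allele onto a medium chosen to suit another mutation, as pH 5 medium is for V-ATPase mutants.

Why the medium suppresses temperature sensitivity is unknown.

First, spot ten-fold dilutions of your temperature-sensitive mutant and wild type on unbuffered YEPD and on YEPD buffered to pH 5 with 50 mM potassium succinate and potassium phosphate, and incubate at 25°C and 37°C for at least three days. A mutant that grows at 37°C only on the buffered plates is being suppressed by the medium.

A workable way to test the interaction is to isolate independent double-mutant spores at 25°C, then spot them beside wild type and both single mutants on the same pH 5 plates at both temperatures. Judge the double mutant against how the single mutants actually grow on that plate. Suppression helps here, because a single mutant that failed to grow would hide any further defect.

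Do not assume that the medium restores normal protein function. In the phosphatase double mutant, two hours at 37°C blocks ubiquitination and internalization of the proton pump Pma1 even in pH 5 medium. If your conclusion depends on inactivating a protein, assay the relevant function directly, shifting the control strains in parallel.

For these two alleles, expect pH 5 medium to suppress the single mutant's temperature sensitivity, though not necessarily to restore wild-type growth. The suppression may extend to other alleles, strain backgrounds and pH 5 buffers. For any of those, run the plate comparison with your own strain and medium before treating 37°C as restrictive.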